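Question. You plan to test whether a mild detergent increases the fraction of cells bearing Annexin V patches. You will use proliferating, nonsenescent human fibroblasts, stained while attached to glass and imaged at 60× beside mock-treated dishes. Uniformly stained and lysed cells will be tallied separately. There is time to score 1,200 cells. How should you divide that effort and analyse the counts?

Model answer. Harvesting injury is the usual concern, but these cells are stained where they grow.

The design does trust a single marker, which misleads when it also marks sites overlooked in its validation. The mouse "kidney" driver γGT-Cre, for example, can also delete genes in the spine, possibly causing deformities that get blamed on the kidney.

For Annexin V, such a site exists in budding yeast. Bud scars stain in untreated cells and inflate the damage count, so Calcofluor white is needed to reject patches on chitin rings while keeping those on chitin spots. That error requires scars, and human fibroblasts neither bud nor have walls. Senescent fibroblasts have spots of their own, but these are nonsenescent.

Count every patch-bearing cell as usual. Run four independent experiments, each with 150 treated and 150 mock cells scored blind. Take the treated-minus-mock percentage within each experiment, and report the mean of the four differences with its confidence interval.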